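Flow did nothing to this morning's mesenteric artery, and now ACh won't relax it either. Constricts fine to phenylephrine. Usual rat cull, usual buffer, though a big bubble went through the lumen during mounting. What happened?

The bubble almost certainly stripped the endothelium. Passing air through the lumen is a standard way to denude an artery, and it gives exactly this pattern: the muscle still constricts, but flow and ACh responses disappear. It won't recover today, so mount a fresh segment, ideally from the same mesentery if you've kept it in cold buffer.

To confirm, preconstrict and add 10 µM sodium nitroprusside. Good relaxation shows that the muscle can still respond to nitric oxide, which puts the fault in the endothelium.

For the next vessel:

1. Warm and gas the buffer before filling the lines, because cold buffer releases bubbles as it heats.
2. Flush both cannulas and every tap, flicking the connectors to dislodge trapped air.
3. Fit a bubble trap close to the inlet, and don't let the reservoir run low.
4. Keep the vessel and cannula tips submerged. Tie on the inflow end, gently flush out the blood at about 10 to 20 mmHg, then tie on the other end.
5. After equilibration, constrict submaximally with phenylephrine and look for at least 80% relaxation to 1 to 10 µM ACh before starting.

If a bubble-free segment also fails, make fresh ACh and retest. If that doesn't help, suspect stretching during dissection or scraping by the cannula, and cut a longer segment that you handle only by its ends.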